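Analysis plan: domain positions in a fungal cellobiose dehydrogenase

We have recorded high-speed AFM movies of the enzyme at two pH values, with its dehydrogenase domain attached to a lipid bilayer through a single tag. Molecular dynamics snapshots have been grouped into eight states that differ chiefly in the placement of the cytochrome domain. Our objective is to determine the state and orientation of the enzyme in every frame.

States will be assigned before any orientation is fitted. Because the enzyme can wobble between scan lines, whole-image matching to static templates could follow distorted edges and misplace the cytochrome domain, even with tip shape known and tilt bounded.

We will therefore simulate paired images from the snapshots, one clean and one with independent pose jitter on each line, amply spanning the observed raggedness. These pairs will train a joint classifier and denoiser, which will be validated on distorted images from withheld trajectories. Each experimental frame will then be classified, and that state's central structure alone will be aligned to the denoised frame.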